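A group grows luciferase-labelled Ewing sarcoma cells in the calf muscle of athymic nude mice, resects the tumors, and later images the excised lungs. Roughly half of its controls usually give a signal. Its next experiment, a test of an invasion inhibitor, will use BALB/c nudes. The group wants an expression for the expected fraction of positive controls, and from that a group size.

Let p be the probability that a mouse has metastases, and s the probability that affected lungs emit enough light to register. Ignoring false positives, the luminescent fraction is f = ps.

Light output depends on lesion size. In a host where deposits stay small, s can approach zero while p holds steady. The expected count among n mice, nps, then stays near zero for any practical n, so modestly discounting the old f fails.

For this model in BALB/c nudes, provisionally take f as almost zero and p as 0.5–0.6. Measure p by fixing every lung and reading evenly spaced hematoxylin and eosin sections.

Now let a and b be the control and treated histological incidences, with mean m. For 80% power at two-sided 5% significance, their difference must span 1.96 null standard errors plus 0.84 alternative standard errors. Solving gives:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

Detecting 0.6 versus 0.2 takes about 23 evaluable mice per arm.

Evidence for this strain effect is limited and mixed, so first estimate p and s by imaging and sectioning lungs from about ten untreated mice.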